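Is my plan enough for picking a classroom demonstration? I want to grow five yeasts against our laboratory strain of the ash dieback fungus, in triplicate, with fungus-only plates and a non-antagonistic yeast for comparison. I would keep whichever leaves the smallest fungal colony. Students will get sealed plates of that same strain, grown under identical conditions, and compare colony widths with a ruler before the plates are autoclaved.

A rushed result would credit the yeast with all the missing growth, when even an inactive neighbor costs this fungus about 15–30%. Your comparison yeast takes care of that.

The bigger trap appears when people use these plates to choose something to protect trees. A moderately smaller colony tells them little about whether the fungus will grow again, and a yeast that ends regrowth in one strain can leave another mostly unharmed. They need to transfer mycelium to fresh agar and use two or more strains.

Your students, though, will be measuring the width of the very strain you screened, under matching conditions. What a different strain would do, or whether this one could recover afterward, has no bearing on their exercise.

Read the diameters before the fungus-only colonies reach the edge. Work out 100 × (C − T)/C, with C the diameter alone and T the diameter beside a yeast. Then go ahead with your single strain, and pick the yeast that most clearly beats the inactive one.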